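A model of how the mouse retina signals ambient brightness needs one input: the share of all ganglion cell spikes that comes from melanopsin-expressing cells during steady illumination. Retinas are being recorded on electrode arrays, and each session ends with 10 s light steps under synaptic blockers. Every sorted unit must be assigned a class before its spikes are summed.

Suppose firing requires synaptic drive S plus melanopsin drive M to exceed threshold T. Blockade removes S, revealing only cells with M > T, roughly a third of candidates. Holding S constant while varying M should expose weaker cells. Therefore, before drugs, compare cone-matched, rod-saturating spectra differing in melanopsin excitation. Because M is slow, require extra late firing without an equivalent onset increase. Strongly driven cells probably saturate under both spectra and fail, so sum spikes from units passing either test. Laboratories report mixed results, so check your assignments against melanopsin knockouts.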